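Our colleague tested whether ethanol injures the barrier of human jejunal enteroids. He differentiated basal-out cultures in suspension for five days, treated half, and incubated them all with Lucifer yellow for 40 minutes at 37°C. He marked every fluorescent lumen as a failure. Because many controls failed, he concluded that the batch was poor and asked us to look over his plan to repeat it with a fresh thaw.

The apical membranes in these differentiated cultures face a closed lumen. At 37°C, efflux across them, probably through BCRP, can fill that space with Lucifer yellow within about half an hour. His glowing controls may be perfectly healthy, and a new thaw would leave the scoring problem in place.

He should keep the batch and check whether control lumens outshine the bath and dim with EDTA. This matters because the supporting evidence is limited and not every lab sees accumulation.

If they do, he should preload with 100 µM dye to a plateau and image around 40 enteroids per group over 90 minutes with calcium present. The readout is each lumen-to-bath ratio as a fraction of its starting value. Thirty minutes in excess EDTA should then collapse the signal, providing a damaged reference for the cutoff. Intact enteroids fill, hold and empty, whereas those that never fill cannot be classified.

We also recommend a dye washout to expose leaks hidden by pumping, and a Ko143 control to test BCRP's involvement.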